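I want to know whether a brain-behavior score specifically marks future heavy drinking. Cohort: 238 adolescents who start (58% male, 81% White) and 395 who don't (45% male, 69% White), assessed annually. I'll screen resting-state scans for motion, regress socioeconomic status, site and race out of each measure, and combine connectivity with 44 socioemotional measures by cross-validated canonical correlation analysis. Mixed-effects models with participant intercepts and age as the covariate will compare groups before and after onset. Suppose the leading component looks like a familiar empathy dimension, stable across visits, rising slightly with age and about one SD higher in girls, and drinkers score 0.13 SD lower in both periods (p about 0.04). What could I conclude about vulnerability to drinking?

You could not conclude that this score marks vulnerability to drinking, because the groups' sex composition alone predicts the whole difference.

Girls score about one SD higher, and they make up 42% of the drinkers and 55% of the non-drinkers. That 13 percentage point gap, multiplied by one SD, gives an expected deficit of about 0.13 SD even if drinkers and non-drinkers of the same sex score identically. Sex was neither regressed out nor included in the model. Participant intercepts account for repeated measurements, and cross-validation checks that the component is reproducible, but neither removes this confounding. Finding the same gap before and after onset is also just what a fixed sex imbalance would produce, and the p value does not identify its cause.

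Refit the models with sex and a sex-by-age term, and examine the drinking contrast within boys and girls separately. Expect it to shrink to around zero. Only a pre-onset difference that survives this adjustment would support the score as a candidate risk marker.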